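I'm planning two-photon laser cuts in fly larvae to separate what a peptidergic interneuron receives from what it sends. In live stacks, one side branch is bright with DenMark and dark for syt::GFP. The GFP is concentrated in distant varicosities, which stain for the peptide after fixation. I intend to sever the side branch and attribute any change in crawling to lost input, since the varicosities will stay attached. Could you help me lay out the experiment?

In peptidergic neurons, a syt::GFP image can be mostly a map of dense-core vesicles. Small clear vesicles often sit elsewhere, so glowing peptide stores do not establish that your dark branch sends nothing. The cut could remove outputs along with inputs.

Characterize the branch before you use the laser:

1. Isolate single cells with a membrane label to exclude overlapping processes.
2. Most importantly, image nsyb::GFP with DenMark and peptide staining, and compare the result with your syt::GFP stacks. Discrete nsyb::GFP puncta on a peptide-free side branch suggest classical synaptic output.
3. Verify such sites by immunogold electron microscopy of serial sections. Accept clustered clear vesicles or a dense bar across from a postsynaptic thickening. Peptide-poor profiles often escape labeling, so a low count does not make output negligible.

If the branch lacks both vesicle reporters, your planned interpretation is reasonable. If it makes synapses, describe the lesion as removing input and local output together. The reporter preference has been inferred from just one cell class, which is why your neuron needs its own check.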